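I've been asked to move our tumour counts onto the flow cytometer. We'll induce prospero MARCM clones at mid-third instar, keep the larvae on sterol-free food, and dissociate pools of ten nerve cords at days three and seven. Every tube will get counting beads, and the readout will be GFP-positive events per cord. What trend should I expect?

Unequal sampling volumes would be most people's first concern, but the beads correct for those. I'm less comfortable that one brightness threshold defines the population while its physiology changes. As cells become less active, they can display too little marker to qualify. Receptor-binding probes can similarly undercount impaired T cells in tumours, probably because their receptors are too few or bind too weakly.

My gate would put faded tumour cells among the ordinary negatives. I therefore expect day seven to read low, perhaps low enough to suggest regression, though I can't predict by how much on this instrument.

In intact cords from larvae that can't pupariate, late-induced prospero neuroblasts are quiescent-like by about a week, and many have Miranda but no visible GFP. Dissociation would destroy the clustering that identifies them. I'll therefore keep sibling cords whole at both times, stain for Miranda and GFP, and count all cells in supernumerary Miranda-positive clusters. If those totals hold while the labelled fraction drops, I'll attribute the decline to label loss and take tumour size from the images.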